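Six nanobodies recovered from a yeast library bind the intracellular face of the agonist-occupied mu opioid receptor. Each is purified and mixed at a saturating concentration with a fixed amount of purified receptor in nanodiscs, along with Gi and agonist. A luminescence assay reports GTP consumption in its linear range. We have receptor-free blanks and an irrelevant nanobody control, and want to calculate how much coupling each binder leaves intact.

Blank-subtracted GTP consumption is proportional to receptor number N times activity per receptor s. The binder-to-control ratio is therefore R = (N/N₀) × (s/s₀).

When a stabilizer is coexpressed in yeast, improved surface delivery can apparently raise the first factor enough to hide competition with G protein. Here, every reaction receives the same amount of purified receptor, so N/N₀ = 1 and R = s/s₀.

The ordinary reading holds. Report R as the fraction of coupling retained and 100 × (1 − R) as percent inhibition, with the lowest R marking the strongest blocker.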